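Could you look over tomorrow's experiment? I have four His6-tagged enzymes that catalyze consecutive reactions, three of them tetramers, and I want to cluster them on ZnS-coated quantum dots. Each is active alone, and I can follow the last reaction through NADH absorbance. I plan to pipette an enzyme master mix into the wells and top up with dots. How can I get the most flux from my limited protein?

Tagged enzymes bind these dots quickly and tightly, so the rate you measure can depend on which arrived first. Skip the master mix. Add the enzymes to buffered dots in pathway order, mixing gently and waiting 10 minutes after each. This tends to beat premixing, while reverse order does worse than either, probably because different neighbors form.

For a further gain, add a quarter of the dots before each enzyme, keeping 10 minutes between additions. Findings vary among labs, so test both against your master mix in unshaken triplicates at matched concentrations.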